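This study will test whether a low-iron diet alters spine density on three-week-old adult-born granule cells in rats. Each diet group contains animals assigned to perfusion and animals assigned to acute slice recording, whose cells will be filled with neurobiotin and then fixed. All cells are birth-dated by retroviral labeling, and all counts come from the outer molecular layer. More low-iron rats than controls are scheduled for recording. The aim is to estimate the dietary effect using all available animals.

The usual analysis would pool all cells by diet, which here confounds diet with preparation. In mice, immature granule cells filled in slices can show nearly half their spine density missing despite bright labeling, in contrast to the gains in sliced CA1. If rats behave similarly, recording more low-iron animals would create an apparent dietary deficit.

We will therefore average cells within each rat and fit the model log(density) = diet + preparation + diet × preparation. The logarithm suits a drop that appears proportional. We will report the low-iron-to-control ratio and its confidence interval for each preparation, using the interaction to assess agreement. Raw densities will never be combined across preparations.

The mouse planning factor, filled density ≈ 0.56 × perfused density, is tentative and has not been established in rats. A pilot in control rats will supply our own quotient of filled to perfused means, with slice waiting time, fill duration and fixation standardized. The recording arm will be powered for the expected perfused difference multiplied by that quotient.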